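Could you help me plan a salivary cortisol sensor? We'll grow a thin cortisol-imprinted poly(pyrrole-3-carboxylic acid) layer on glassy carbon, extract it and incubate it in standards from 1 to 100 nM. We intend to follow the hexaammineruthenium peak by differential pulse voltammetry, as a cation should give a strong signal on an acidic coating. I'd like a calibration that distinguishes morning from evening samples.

Compare hexaammineruthenium, ferrocenedimethanol and ferricyanide on extracted films, and let the response to cortisol decide which you use. A strong peak is useful only if binding changes it. Once the template is gone, a thin coating can pass a probe so freely that rebinding hardly shows. An anion can be the best reporter even on an acidic polymer, though your film's ranking has to be measured.

Make imprinted and non-imprinted electrodes together. Take cyclic voltammograms in each probe before coating, after coating, after extraction and after incubation. Use low and high cortisol standards, plus a cortisol-free solution containing the same amount of any solvent from your stock.

Divide the peak lost during incubation by the peak just before incubation. Look for the probe whose loss on imprinted films stands furthest above both the non-imprinted and cortisol-free losses. Should the controls fall just as far with every probe, revise the coating.

Keep hexaammineruthenium if it wins, and switch if it doesn't. Then plot the winner's fractional loss against log concentration from 1 to 100 nM.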